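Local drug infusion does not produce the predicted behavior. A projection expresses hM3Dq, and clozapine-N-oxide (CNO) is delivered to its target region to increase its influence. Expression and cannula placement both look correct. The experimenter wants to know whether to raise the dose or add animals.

Do neither until you have measured transmission. On terminals, hM3Dq can depress evoked responses, perhaps by a third at rat ventromedial prefrontal-amygdala synapses. Reports are few and inconsistent, so test your pathway. Co-express channelrhodopsin and record light-evoked currents in target slices without the source cell bodies. Take five stable baseline minutes, add 10 μM CNO, and average the last five minutes. Apply a two-sided test to 100 × (CNO − baseline)/baseline, and confirm that channelrhodopsin-only controls stay unchanged. Unless currents increase, choose and validate another way to activate the projection.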